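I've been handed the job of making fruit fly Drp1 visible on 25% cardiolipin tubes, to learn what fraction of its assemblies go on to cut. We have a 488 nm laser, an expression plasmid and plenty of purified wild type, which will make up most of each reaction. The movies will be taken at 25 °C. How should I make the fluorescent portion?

Whatever I choose will be a minority among normal molecules. In that arrangement a broken reporter is easy to miss, because its neighbors supply the activity it lacks. Wild type would keep cutting while I counted bright, idle clusters and overlooked dim, productive ones. I'd then underestimate how often assemblies succeed.

Nor can I assume that the smallest label is gentlest. In human isoform 3, Alexa 488 maleimide can erase lipid-stimulated GTPase activity, whereas BODIPY-FL iodoacetamide can spare it but possibly causes aggregation. GFP hurts at both ends, and labs disagree over which is better. With such mixed evidence, and a different species, these are only leads.

So I'll prepare the BODIPY conjugate and both mEGFP fusions, check solubility, and test each with no wild type mixed in. Starting from the human conditions, I'll compare hydrolysis by 1 µM protein with and without cardiolipin liposomes at 100 µM lipid. If wild type is stimulated and a candidate isn't, that candidate goes. Survivors must stay bound to tubes after ten minutes and a wash. I'll try the best at 1:1, which can work for the human C-terminal fusion, and lower its share if cutting falls below wild type's at matched radii.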